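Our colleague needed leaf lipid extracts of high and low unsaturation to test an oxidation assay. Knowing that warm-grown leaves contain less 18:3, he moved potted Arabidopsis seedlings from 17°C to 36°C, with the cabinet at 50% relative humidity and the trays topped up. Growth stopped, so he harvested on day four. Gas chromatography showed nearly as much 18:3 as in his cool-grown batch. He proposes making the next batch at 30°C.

Before giving up on 36°C, he should try it with at least 80% relative humidity. Arabidopsis can produce leaves for about a month at that temperature in humid air, and 30°C would give him a smaller lipid contrast.

His cabinet imposed a vapor pressure deficit near 3 kPa, which 80% humidity would cut to about 1.2. Full trays do little if roots cannot keep pace with evaporation, the likely reason for the stall. The forced early harvest then compounded matters, because the major changes in 18-carbon fatty acids take more than a week.

He should humidify the cabinet, verify both temperature and humidity beside the pots, and bring in seedlings established for seven days at 17°C. Humidity must stay high until he picks expanded leaves at 25–30 days. He can then expect 18:3 to make up about a fifth of the fatty acids, compared with about half at 17°C.

The exact humidity requirement is poorly mapped, so he should confirm continued leaf production in a few pots before scaling up.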